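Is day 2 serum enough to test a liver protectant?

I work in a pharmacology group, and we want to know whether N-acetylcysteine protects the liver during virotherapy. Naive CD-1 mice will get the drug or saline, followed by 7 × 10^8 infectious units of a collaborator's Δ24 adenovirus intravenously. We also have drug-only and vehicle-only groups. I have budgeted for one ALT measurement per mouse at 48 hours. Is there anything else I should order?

Best answer: Budget for another bleed at about 12 hours in all four groups, and add AST and LDH at both times.

Your drug could affect either of two processes. Soon after injection, capsids can destroy Kupffer cells, the macrophages that capture virus in the liver. The associated enzyme rise can be over by 48 hours. If that is all your vector causes, both virus groups will look normal on day 2 whether or not the drug helped. The other process is linked to viral genes being expressed in the liver, appears around 48–72 hours and can be severe. Keep your late sample, and monitor through 72 hours with humane endpoints in place.

Compare drug plus virus with saline plus virus at each time, using the virus-free groups as baselines. Protection in one period does not show protection in the other.

Results vary among labs, and the early timing rests on limited BALB/c evidence. Check it in CD-1 mice by piloting virus against vehicle at 6, 12, 24, 48 and 72 hours.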